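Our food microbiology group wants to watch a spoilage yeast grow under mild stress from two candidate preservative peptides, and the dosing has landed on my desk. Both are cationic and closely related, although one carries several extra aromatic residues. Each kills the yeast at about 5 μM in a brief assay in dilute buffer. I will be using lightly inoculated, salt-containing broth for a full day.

Most people would multiply both concentrations by ten to allow for salt. Yet close relatives can need very different corrections. If the aromatic analogue tolerates salt, the light inoculum and long exposure could put its sublethal dose below 5 μM, while its partner may need many times more. That expectation comes from limited Candida evidence, so I must check it in this yeast. I will titrate each peptide under my actual culture conditions, find the concentration that reduces metabolic activity by 90%, and start at a quarter to a half of that.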